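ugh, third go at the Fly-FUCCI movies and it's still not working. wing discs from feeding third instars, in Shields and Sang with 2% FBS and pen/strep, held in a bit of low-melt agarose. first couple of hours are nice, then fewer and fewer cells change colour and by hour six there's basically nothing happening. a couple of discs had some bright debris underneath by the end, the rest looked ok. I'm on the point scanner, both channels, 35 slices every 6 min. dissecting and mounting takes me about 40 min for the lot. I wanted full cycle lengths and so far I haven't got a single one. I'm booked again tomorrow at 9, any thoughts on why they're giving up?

My bet is the medium, since discs stop cycling within hours without hormonal support. Tomorrow, add 5 µg/ml insulin, including during dissection. For longer movies, Grace's with 5% FBS and 20 nM 20-hydroxyecdysone is better, if you have it. If early third-instar discs still stall in that, try with and without 8.3 ng/ml adenosine deaminase, which may help by clearing growth-inhibiting adenosine.

Light damage comes second, so drop to about 15 slices every 15 minutes at minimal power. Leave a few discs unimaged in the same dish and compare mitoses at hour six. If only those are still dividing, it's the laser. If neither group is, change medium and use less agarose. The occasional debris is probably dying cells from dissection nicks.

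Full cycles take roughly 12 hours or more at this stage, so extend your booking overnight if possible. Otherwise, time individual phases in different cells and add them for an estimate.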